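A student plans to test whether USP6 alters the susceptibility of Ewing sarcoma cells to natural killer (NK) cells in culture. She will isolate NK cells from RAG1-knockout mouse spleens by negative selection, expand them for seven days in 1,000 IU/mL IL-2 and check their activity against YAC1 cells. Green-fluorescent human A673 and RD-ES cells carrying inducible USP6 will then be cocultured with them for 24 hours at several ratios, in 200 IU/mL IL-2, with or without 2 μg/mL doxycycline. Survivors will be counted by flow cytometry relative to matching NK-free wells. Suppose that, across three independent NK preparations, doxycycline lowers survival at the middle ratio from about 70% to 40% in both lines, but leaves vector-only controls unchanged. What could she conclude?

The comparison that matters is between the same tumour line with and without induction, so I would ask what else changes between those wells. Doxycycline at 2 μg/mL could affect mitochondria or NK function, but it would have to produce a 30-point survival drop, and her vector controls show none. USP6 might also slow growth or kill cells by itself, but NK-free wells with matching doxycycline account for that to a good approximation.

The species mismatch deserves a thought, because mouse inhibitory Ly49 receptors recognise human class I molecules poorly. That can raise baseline killing, but it applies with and without doxycycline, and in the vector controls, so it cannot create the difference by itself. With 70% surviving at baseline, the assay is not saturated either. The part that would not cancel is any USP6-driven rise in HLA class I, which might restrain human NK cells while going largely unnoticed by mouse cells. That could alter the size of the effect with human effectors, but the extra killing here still requires a real change caused by USP6.

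She can conclude that inducing USP6 makes both Ewing sarcoma lines more susceptible to IL-2-activated mouse NK cells in culture, roughly doubling NK-dependent loss from 30% to 60% at the middle ratio. The counts do not distinguish better recognition from greater sensitivity to NK-derived death signals or growth inhibition. Degranulation and target-death measurements would address that, and repeating the assay with human NK cells would show how far the finding extends.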